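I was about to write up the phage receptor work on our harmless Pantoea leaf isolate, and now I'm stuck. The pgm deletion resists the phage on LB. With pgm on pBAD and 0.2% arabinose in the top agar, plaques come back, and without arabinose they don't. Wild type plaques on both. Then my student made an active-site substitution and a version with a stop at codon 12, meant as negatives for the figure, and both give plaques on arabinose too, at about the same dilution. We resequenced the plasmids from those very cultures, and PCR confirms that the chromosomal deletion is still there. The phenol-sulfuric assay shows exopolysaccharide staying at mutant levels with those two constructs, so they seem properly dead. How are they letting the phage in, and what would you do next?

The arabinose itself is probably letting the phage in. Two differently dead constructs behave alike, and every rescue you describe had arabinose present. Wild type can't reveal this, because it plaques either way. Arabinose has no obvious route around Pgm, so the mechanism is uncertain, but it may induce an alternative receptor or change the surface enough to bypass pgm. Alternatively, trace galactose in the stock could supply UDP-glucose without Pgm. Either could restore infection without restoring bulk exopolysaccharide. The receptor could be LPS, or it could still be exopolysaccharide, since plaques may need less than the phenol-sulfuric assay can detect.

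Titre the phage on the deletion with empty pBAD and with no plasmid, each with and without arabinose, alongside wild type and the pBAD-pgm strain.

- If both controls plaque only on arabinose, it's the sugar, and pgm gets credit only for any gain in plating efficiency over empty vector. Try a fresh, high-purity lot, with 0.2% galactose as a comparison.
- If only the empty-vector control plaques, look at the backbone or selection antibiotic.
- If neither plaques, suspect a suppressor in the host used for those constructs, and retransform a fresh deletion stock. Residual activity in both is unlikely.

For the figure, express wild-type and dead pgm from the native promoter on a low-copy plasmid, or repair the chromosome, and test on plain LB. The resistance result stands for LB, but the pBAD experiment doesn't yet demonstrate complementation.

Before naming the receptor, compare adsorption and silver-stained LPS profiles from cells grown with and without arabinose. Since pgm feeds both LPS and exopolysaccharide, you'll also want a deletion specific to each pathway.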